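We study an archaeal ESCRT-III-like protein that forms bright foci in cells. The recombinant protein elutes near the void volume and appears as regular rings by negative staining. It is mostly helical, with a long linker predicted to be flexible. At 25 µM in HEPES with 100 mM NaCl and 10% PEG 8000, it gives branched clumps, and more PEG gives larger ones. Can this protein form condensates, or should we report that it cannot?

Clumps like these can form when crowding packs whole rings together. Assembly may fold and occupy the regions that free subunits would use to condense, so your negative result leaves the question open. Dissociate the rings first and keep them dissociated during the assay.

1. Run a urea series, measuring size by light scattering and secondary structure by circular dichroism. Take the lowest concentration that removes the rings but preserves the core, since excess urea weakens condensation. Some helicity will probably disappear with disassembly. Stop if the core unfolds first.

2. Put the protein in urea before it encounters PEG and salt. Give the second solution a urea concentration of (final urea − f × premix urea)/(1 − f), where f is the premix's share of the volume. Supposing your titration indicates 3 M, combine 50 µM protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG. Buffer both with 20 mM HEPES at pH 7.6.

3. Compare that sample with protein in buffer, in urea alone, and in PEG with salt.

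4. At room temperature, measure turbidity at 350 nm at five minutes and take differential interference contrast images at fifteen. Classify from the images, as rings, clumps and droplets all scatter.

5. Repeat without urea using an assembly-defective mutant. Droplets there indicate that freeing the subunits is sufficient and denaturation is unnecessary.

6. Map protein against salt concentration, preferably with the mutant, because a map made in urea probably understates condensation.

7. Assess fluidity through fusion, wetting or photobleaching recovery.

These amounts are starting points drawn from a single protein, so let your own titration decide. The approach will not suit a protein whose condensation depends on oligomerization. Even clear droplets would establish only a capacity to condense, leaving the nature of your cellular foci to be tested.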